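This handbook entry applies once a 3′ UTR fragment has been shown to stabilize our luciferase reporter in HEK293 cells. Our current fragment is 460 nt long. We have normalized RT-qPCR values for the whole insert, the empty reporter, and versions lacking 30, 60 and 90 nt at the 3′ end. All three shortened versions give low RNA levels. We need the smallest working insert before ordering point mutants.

1. Predict or probe the fold before ordering more primers. A partly removed, dispensable domain may mispair with the core, so all three failures could share one artifact that replication would only repeat.

2. Keep cutting past the failures. Remove each domain entirely, placing several endpoints 5–10 nt apart just beyond its inner edge, because activity may return there. Merely avoiding stems can still leave a disruptive remnant. If the fold is uncertain, cut every 20–25 nt.

3. Score (construct − empty)/(whole insert − empty), with a cutoff based on control scatter. Activity shows that the missing sequence is dispensable in this reporter, whereas inactivity is ambiguous.

4. Set the boundary at the shortest reproducibly active insert, even if longer ones fail. Active neighbors strengthen the call.

5. Stop only when deeper cuts, including loss of the next whole domain, stay inactive. Evidence for recovery is limited, so if none appears, keep the original boundary.

6. Before mutagenesis, combine the 5′ and 3′ trims and confirm the original decay pathway is still involved. The ends may be redundant, and new junctions can change the mechanism.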